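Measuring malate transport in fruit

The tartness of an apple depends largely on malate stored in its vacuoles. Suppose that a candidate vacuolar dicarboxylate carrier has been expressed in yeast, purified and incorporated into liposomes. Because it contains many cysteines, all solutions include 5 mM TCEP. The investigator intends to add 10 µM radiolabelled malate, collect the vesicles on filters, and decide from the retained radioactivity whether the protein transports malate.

This design could make a working carrier appear inactive. TCEP bears three flexible carboxylate arms, and a site that recognises two may tolerate the remaining bulk. At 5 mM, uptake can fall to background. Regard any millimolar additive sharing the substrate's binding groups as an inhibitor until cleared.

For competition, the fraction of activity left is (Km + S)/(Km(1 + I/Ki) + S), where S is substrate concentration, I is additive concentration and Ki is its inhibition constant. With S well below Km, an additive at ten times Ki leaves about a tenth.

1. List all ingredients with at least two acidic groups, counting purification carryover.
2. Most importantly, drop the reductant if it is dispensable. Otherwise, begin with β-mercaptoethanol or no more than 0.5 mM TCEP.
3. Measure uptake across a dilution series of each suspect, alongside additive-free and protein-free samples. Equalise final pH, sodium and potassium, since TCEP hydrochloride acidifies buffers. Accept only concentrations that preserve the initial rate.
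4. Distinguish redox effects using an unrelated reductant at the same concentration and, where available, a functional cysteine-free carrier.
5. Look for a raised melting temperature with about 10 mM neutralised additive, using a known substrate as the positive control. Supply any coupling ion moderately, for example 50 mM sodium, because too little ion or high salt can hide shifts. Shifts may require 100 times Km and do not give affinity.
6. Include melts without protein, as TCEP increases background from the dye CPM. Try 8 µg protein per 50 µl if curves are obscured.
7. Melt a folded binding-site mutant. A much weaker shift points to the substrate pocket.

These concentration guidelines rest on one bacterial transporter and need confirming for a plant protein. Some polycarboxylates do not bind, and how TCEP binds remains unknown. Before describing inhibition as competitive, verify the pH and establish that extra malate relieves it.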